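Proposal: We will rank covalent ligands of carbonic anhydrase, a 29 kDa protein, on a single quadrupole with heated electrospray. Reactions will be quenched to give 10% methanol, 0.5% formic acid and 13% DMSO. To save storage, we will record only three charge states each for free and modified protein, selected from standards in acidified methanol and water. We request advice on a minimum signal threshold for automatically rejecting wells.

Review: A threshold can't be set until the recorded channels are known to suit the samples, and these would be selected under other conditions. If a difference in composition relocates the signal, a selective recording keeps the remnant and discards the evidence of where the rest went. The quench mixture's DMSO could thus cause good wells to be rejected as protein-poor, with no way to reanalyse them.

The concern comes from smaller heme proteins, in which 5–15% DMSO can reduce charge even when they are already unfolded by acid. Expect two or three fewer charges near 15% in those cases, although low volatility might suggest a gain. The cause is probably compaction. Published behaviour is inconsistent, and neither direction nor size can be assumed for this larger protein.

Please add a pilot recording full envelopes of both forms in the exact quench mixture, at final source settings. Select the three adjacent states with the highest total, verify that a one-charge move doesn't improve it, and derive the threshold from controls and blanks in those channels.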